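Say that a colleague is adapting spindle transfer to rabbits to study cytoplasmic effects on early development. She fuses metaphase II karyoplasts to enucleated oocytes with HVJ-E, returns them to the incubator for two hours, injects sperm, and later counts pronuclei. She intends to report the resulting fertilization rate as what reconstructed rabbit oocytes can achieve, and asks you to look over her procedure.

Compare the order of operations before reporting that rate. Across several collections, she should assign age-matched oocytes to her schedule, to injection followed immediately by spindle exchange, and to injection alone. Among survivors, she should score those with two pronuclei and a second polar body.

In mice, oocytes rested after fusion can restart meiosis without sperm, and they fertilize less well than those injected first, although labs' findings vary. That is reason to check in rabbits. If her schedule trails the controls, injecting first is the first remedy to try, and she should adopt it if it repeatedly does better.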